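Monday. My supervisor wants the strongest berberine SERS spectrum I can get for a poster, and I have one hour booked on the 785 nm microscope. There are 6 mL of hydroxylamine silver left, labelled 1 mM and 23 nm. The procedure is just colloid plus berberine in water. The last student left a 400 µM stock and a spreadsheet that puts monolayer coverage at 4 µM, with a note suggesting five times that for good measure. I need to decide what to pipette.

That would be 20 µM, where I should expect severalfold less signal than at 1 µM, because berberine alone determines how this silver clusters. The spreadsheet is too uncertain to locate such a narrow peak. I will dilute the stock twentyfold, mix 25 µL with 475 µL of colloid for 1 µM, and measure promptly. Going down to 0.1 µM would lose the signal entirely. As the optimum is approximate, I will also try 0.5 and 2 µM, looking for the strongest 700 nm extinction band, since even overdosed mixtures aggregate.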